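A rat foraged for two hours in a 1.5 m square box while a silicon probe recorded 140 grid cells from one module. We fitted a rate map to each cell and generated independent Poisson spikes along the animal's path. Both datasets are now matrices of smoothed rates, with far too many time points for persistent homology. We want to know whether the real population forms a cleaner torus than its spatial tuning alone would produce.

Start from how the spikes arise. A simulated cell has rate f(x), set by position. Because a module's fields tile space, summed rate is nearly constant, so the most active moments are largely chance excesses of spikes. Selecting them concentrates noise, and random sampling gives the better torus.

A real cell's rate is closer to f(x)m(t), where m is a shared oscillation. For Poisson counts, signal-to-noise grows as the square root of the expected count, so peaks of m carry reliable patterns. This probably explains why recordings show their torus in the most active vectors and largely lose it in random ones.

Either rule alone can therefore pick the winner, and the main analysis must include both.

1. From each dataset's movement periods, take the 15,000 vectors with highest mean activity and 15,000 random vectors.
2. Do likewise for a control simulated with rates f(x)m(t). Make m a rectified sum of cosines averaging one, at your spike spectra's peaks, typically near 4 and 8 Hz. It should respond like the recording.
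3. Reduce every subset to six principal components and 1,200 points chosen by density. Compute persistent homology through H2.
4. For each barcode B, build a reference R. Keep the two longest H1 bars and longest H2 bar, shrink the others to their dimension's minimum length, and lengthen the second H1 bar to match the first.
5. Score each dimension as Γ = 1 − d(B/u(B), R/u(R)), where d is bottleneck distance and u is the largest difference in births or deaths between any two bars. Both scores must beat your shuffles, and the longest H1 bar should die clearly after the longest H2 bar is born.
6. Repeat over about 20 simulations and draws. Report every dataset under both rules, including any reversed ranking.

The reversal's direction is better supported than its size or this mechanism, so measure the size yourself.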